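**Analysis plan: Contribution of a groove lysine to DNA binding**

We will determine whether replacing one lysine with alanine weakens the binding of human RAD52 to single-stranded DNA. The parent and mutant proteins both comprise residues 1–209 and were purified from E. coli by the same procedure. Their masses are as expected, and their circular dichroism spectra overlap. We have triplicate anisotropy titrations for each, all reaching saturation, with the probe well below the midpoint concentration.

Comparisons of RAD52 variants can mislead when preparations contain different proportions of open rings and weaker-binding closed rings, as can follow C-terminal deletions. Such mixtures are not found in every laboratory, so longer constructs need checking by cation exchange and electron microscopy before matching forms are compared. Both of our proteins, however, are the isolated N-terminal domain, which forms only closed rings, so no separation is needed. We will fit each titration as usual, report the mutant-to-parent Kd ratio with its confidence interval, and attribute a reproducible difference to the substitution.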